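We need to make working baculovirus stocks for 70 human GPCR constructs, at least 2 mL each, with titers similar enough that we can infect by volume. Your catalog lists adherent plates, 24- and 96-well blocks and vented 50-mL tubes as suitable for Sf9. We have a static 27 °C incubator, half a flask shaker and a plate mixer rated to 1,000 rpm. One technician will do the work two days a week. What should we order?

Order 24-well deep blocks, breathable seals and clamps for your flask shaker, plus 6-well adherent plates for transfection. Three blocks hold 70 constructs and two controls, and 4 mL cultures comfortably yield 2 mL of stock. Six blocks and 24 plates allow a full repeat. You'll also need about 2 L of serum-free medium, transfection reagent, FBS and storage tubes.

Transfect about 0.8 million Sf9 per well on Monday and leave them in the static incubator, in a humid box, until the next Monday. Add that virus at 1:100 to blocks at 1.5 million cells/mL and harvest on Friday. Shake at 27 °C and about 250 rpm for a 25 mm throw. Clarify, add 2% FBS and store dark at 4 °C.

Amplifying to a plateau usually brings titers within a few-fold. Check a dozen by gp64 staining or qPCR, and reamplify any whose cells failed to swell.

If the shared shaker can't run at those settings, amplify in adherent 6-well plates with 3 mL each, accepting somewhat lower titers. Vented tubes are better for 10 mL stocks, but 70 take considerable space and handling. Skip the 96-well blocks and mixer, because each well yields too little. Your mixer may also be too slow for them, since swollen, infected Sf9 tend to settle in round, U-bottom wells below about 1,200 rpm on a 3 mm orbit.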